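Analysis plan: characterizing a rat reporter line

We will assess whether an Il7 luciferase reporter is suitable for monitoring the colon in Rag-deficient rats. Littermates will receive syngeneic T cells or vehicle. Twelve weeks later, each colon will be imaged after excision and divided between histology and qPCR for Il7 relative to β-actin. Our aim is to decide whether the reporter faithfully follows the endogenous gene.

Organ luminescence arises as the sum of light from every producer, so it reflects cell number times promoter activity. Normalized qPCR is a ratio, and when epithelium supplies much of the RNA, changes in its amount largely cancel. Directly correlating the assays could therefore condemn a faithful reporter.

In lymphopenic mice, restoring T cells can dim the intestine while raising colonic Il7/β-actin. The cells consume IL-7, reversing epithelial hyperplasia and apparently relieving receptor-dependent repression of Il7. Findings differ among laboratories, and rats may behave differently, so the analyst must check each link.

We will first measure crypt height, producers per crypt and Ki67 labeling. Using ratios of recipients to controls, we will then calculate:

Per-cell change ≈ light ratio ÷ producer number ratio.

We will report this estimate with its confidence interval and compare its direction with qPCR. Agreement will support the reporter even if total light moves the opposite way. Inflamed colons will be analyzed separately because leukocytes add reference RNA. Neither assay will be interpreted as available IL-7 protein.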